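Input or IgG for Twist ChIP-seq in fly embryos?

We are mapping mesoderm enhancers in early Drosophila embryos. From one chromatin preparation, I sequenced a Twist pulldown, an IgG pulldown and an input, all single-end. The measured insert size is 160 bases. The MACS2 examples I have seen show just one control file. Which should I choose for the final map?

Choose after making three runs: input, IgG and neither. Give each `--nomodel --extsize 160 -g dm -q 0.05`, then subtract the fly blacklist. Fixing the length matters because a bad automatic estimate can itself change the count greatly.

The run with neither is your reference, because a control does not necessarily make calling stricter. MACS2 takes local background from whichever control you supply, and one that undershoots the ChIP background can turn ordinary bumps into peaks. Be suspicious if either raises the total severalfold.

Next, intersect the lists and separate shared calls from those unique to each run. For each group, plot ChIP coverage across summits and flanks, and compare Twist motif frequency with matched random sequence. Pooled quality scores can look fine on the strength of the shared sites alone.

Keep a control that mostly removes artifacts or contributes sharp, motif-rich sites. If both mostly contribute flat, motif-poor ones, use the reference run and discard sites with clear matching control pileups. The evidence here is slim and not from flies, so either outcome is possible.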